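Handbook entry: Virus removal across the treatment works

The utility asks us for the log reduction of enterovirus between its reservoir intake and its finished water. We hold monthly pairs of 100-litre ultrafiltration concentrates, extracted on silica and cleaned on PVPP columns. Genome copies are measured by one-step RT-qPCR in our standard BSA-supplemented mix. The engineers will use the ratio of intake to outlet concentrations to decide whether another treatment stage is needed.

A ratio calculated straight away could misstate removal, because leftover humic substances suppress each extract differently and BSA may barely help.

1. Include T4 gene 32 protein at 25 ng/µL final alongside 400 ng/µL non-acetylated BSA, in standards too. It probably aids reverse transcription and may recover five or more cycles.
2. Compare mixes with and without it on extracts and clean water spiked with enterovirus RNA, because support is limited and laboratories disagree.
3. Resolve delays above about two cycles by dilution or further purification before calculating removal, since either concentration could otherwise read low.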